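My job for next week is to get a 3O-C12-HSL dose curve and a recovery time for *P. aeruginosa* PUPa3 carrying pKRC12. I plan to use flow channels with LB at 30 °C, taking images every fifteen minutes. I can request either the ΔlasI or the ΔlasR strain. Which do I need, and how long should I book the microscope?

The plasmid's lasR makes either look usable, but it gives no detectable activity in PUPa3. Other labs' results are mixed, so I'd have to demonstrate complementation myself before using ΔlasR. I can't assume 1 µM saturates, either. I'll run log steps from 1 nM to at least 10 µM, allow six hours or more, and confirm that the response levels off. Tagged GFP still takes hours to fade here, so I'll follow low-dose and high-dose washouts all the way to baseline. I'm requesting ΔlasI and booking overnight sessions.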